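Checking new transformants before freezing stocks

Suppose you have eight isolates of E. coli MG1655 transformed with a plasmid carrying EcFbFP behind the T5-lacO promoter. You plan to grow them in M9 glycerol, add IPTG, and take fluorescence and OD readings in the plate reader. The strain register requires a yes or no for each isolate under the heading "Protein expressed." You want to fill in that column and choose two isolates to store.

EcFbFP causes trouble when its signal is used to follow promoter activity over time. With this promoter, host and medium, its fluorescence/OD drops throughout exponential growth, as does that of PpFbFP, while YFP and iLOV remain nearly constant. Such work calls for iLOV and a matched YFP or GFP benchmark. The register, however, asks only whether expression occurred. EcFbFP answers that question well, so use the usual check with the plasmid you have.

1. Inoculate replicate wells of each isolate in M9 glycerol. Replicates keep a bubble or a pipetting slip from deciding an isolate's fate.

2. Include replicate wells of nonexpressing MG1655 in the same medium. Cells have some fluorescence of their own, so medium alone is not an adequate negative control.

3. Add your usual IPTG concentration to every well and grow with good shaking. Treating all the wells alike makes the comparison with the control fair.

4. Read OD and fluorescence once the induced cultures reach about OD 0.4 to 0.8. Excitation at 450 nm and emission at 495 nm will detect the flavin signal.

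5. Divide each well's fluorescence by its OD, then subtract the mean fluorescence/OD of the nonexpressing wells. This allows for differences in cell density and removes the background.

6. Score an isolate as positive if its replicates lie clearly above the scatter of the controls. A later reading that is lower but still above background leaves that score unchanged, because the protein had to be made to give either signal.

7. Enter yes for the positive isolates and no for those indistinguishable from the controls. Freeze two of the positives.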